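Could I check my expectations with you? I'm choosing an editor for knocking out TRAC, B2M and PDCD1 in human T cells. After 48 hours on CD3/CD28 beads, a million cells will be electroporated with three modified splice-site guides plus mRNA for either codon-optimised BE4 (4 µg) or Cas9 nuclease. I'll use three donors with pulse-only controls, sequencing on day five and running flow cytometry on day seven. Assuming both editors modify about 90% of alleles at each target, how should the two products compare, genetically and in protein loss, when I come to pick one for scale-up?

Cas9 cuts both strands and leaves end joining to disrupt the gene, so three simultaneous cuts offer loose ends that can join the wrong chromosome. BE4 converts C to T at the splice site while nicking only one strand. Could three nicks still produce translocations? A nick occasionally becomes a break through replication or uracil excision, but BE4 carries uracil glycosylase inhibitors, and joining two targets needs both broken at once. That should be far rarer than with Cas9, so it doesn't change the choice.

I'd expect similar protein loss, roughly 80 to 90% per target and perhaps 50 to 75% triple-negative cells, with PD-1 best read after restimulation. Genetically, the products should differ clearly. Cas9 will give mixed indels, some large deletions and translocations on the rough order of a percent of cells. BE4 should give mostly C-to-T changes, a few indels and other substitutions, and translocations near or below detection by junction ddPCR, which sees what ordinary amplicon sequencing misses. I would scale up BE4.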